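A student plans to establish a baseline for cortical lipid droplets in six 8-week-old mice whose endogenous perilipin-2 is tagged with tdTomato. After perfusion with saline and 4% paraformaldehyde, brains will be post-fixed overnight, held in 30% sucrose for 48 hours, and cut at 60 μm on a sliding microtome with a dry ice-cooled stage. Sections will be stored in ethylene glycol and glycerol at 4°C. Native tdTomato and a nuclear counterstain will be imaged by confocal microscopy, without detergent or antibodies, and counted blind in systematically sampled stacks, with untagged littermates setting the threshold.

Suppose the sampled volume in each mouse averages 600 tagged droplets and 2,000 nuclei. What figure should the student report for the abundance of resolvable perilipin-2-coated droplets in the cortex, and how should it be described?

Let's follow a droplet from the living cortex to the count. Its perilipin-2 is tagged at the endogenous locus, so we avoid the droplet accumulation that overexpression can cause. Paraformaldehyde then crosslinks the coat and surrounding cytoplasm. The neutral lipid core is not fixed, but it has nowhere to go in aqueous fixative or sucrose, and tdTomato normally stays fluorescent through both.

Next we freeze it. Could ice rupture droplets, merge them or strip their coats? To change our figure appreciably, that would have to erase or split a sizeable share of the fluorescent objects. But the tissue is fixed and infiltrated with 30% sucrose, the cores contain almost no water, and the tag is anchored in crosslinked protein. Even a slightly distorted droplet still counts once. Losses should be concentrated at the cut faces, which we can exclude from a 60 μm section.

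In storage, ethylene glycol and glycerol are too polar to extract much triglyceride or cholesteryl ester. We then stain without detergent, sparing the droplets the step most likely to disturb them, and we have no antibody penetration to worry about.

At the microscope, could we be counting lipofuscin? There is little at eight weeks, and the untagged littermates set a threshold against what there is. Very small or uncoated droplets get left behind, but they fall outside the quantity we set out to measure. Dividing by nuclei in the same volume also cancels shrinkage, provided we count each object once with consistent boundary rules.

So we report 600/2,000, or about 0.30 resolvable perilipin-2-positive droplets per nucleus, equivalently 30 per 100 cortical cells, with the spread across the six mice. This is a sound baseline for fixed cortex in 8-week-old reporter mice, averaged over all cell types. It does not mean that 30% of cells contain droplets, because one cell can hold several.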